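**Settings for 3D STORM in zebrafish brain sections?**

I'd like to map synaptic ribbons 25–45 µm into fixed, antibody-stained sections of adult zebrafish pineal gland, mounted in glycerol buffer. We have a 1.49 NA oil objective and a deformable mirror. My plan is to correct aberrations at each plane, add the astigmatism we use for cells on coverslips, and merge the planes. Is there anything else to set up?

**Best answer**

Your oil objective will be focusing through tens of micrometres of glycerol-mounted tissue. In rat cortex under those conditions, a fixed astigmatism setting loses z encoding despite adaptive correction and nearly matched refractive indices. Spots become rounder, their x and y widths say little about z, and neighbouring planes cannot be stitched.

The remedy there, which works down to 50 µm, is to keep the correction and add more astigmatism with depth. Simulate the point spread function at each depth for your optics and medium. Choose the amplitude that keeps the curve of width difference against z constant. Simply recalibrating at depth can remove bias, but it cannot steepen a flat curve.

Zebrafish tissue may behave differently, so I suggest embedding beads in a section. Scan them through known z steps near the coverslip and at 45 µm, with your usual correction and fixed setting. Compare the slopes, allowing for focal shift. A clearly flatter slope at depth means you are losing encoding, in which case acquire each plane with its own simulated amplitude.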